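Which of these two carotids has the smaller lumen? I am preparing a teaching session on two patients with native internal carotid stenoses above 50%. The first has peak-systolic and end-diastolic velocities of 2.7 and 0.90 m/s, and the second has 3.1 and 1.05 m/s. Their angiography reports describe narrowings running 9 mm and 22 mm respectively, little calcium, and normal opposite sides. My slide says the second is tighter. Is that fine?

The first is probably tighter. Once a stenosis reaches about 7 mm, extra length goes with higher velocity for the same opening, so the faster jet can belong to the wider lumen.

Confirm that each reported length, L, covers the whole narrowing, measured in diastole in the view that shows it longest. Then estimate area in mm² twice, keeping your units:

A = 0.31 × L/(peak-systolic velocity − 2.02)

A = 0.12 × L/(end-diastolic velocity − 0.63)

Both give about 4 mm² for your first patient and about 6 mm² for your second. Had the formulas disagreed markedly, you would need to remeasure. They only work above the subtracted velocities and become unstable close to them. Discard any area larger than the normal distal lumen.

Label these numbers as rough on your slide, since they should never settle treatment alone. The mechanism is unproven and reports from different labs conflict, so see whether angiographic densitometry confirms the order. Avoid checking with a circle calculated from diameter, which can roughly halve the area.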